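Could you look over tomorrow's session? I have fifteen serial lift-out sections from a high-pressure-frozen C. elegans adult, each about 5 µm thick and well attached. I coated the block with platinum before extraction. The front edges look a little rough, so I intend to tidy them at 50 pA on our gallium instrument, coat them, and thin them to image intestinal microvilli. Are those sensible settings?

Your plan needs one extra deposition, before you tidy anything. Sectioning created tops with no platinum on them. Polishing through those tends to groove the faces even at 50 pA, and the coating then develops voids that streak the lamellae.

1. Most importantly, turn the grid to face the injector and cover the tops with organometallic platinum for around 20 seconds.
2. Bring the grid normal to the beam and run a cleaning cross-section through each capped edge at 30 kV, with depth around 4 µm. With the cap present, 1 nA is gentle enough.
3. Look at the faces. Any grooves should send you back to inspect the cap.
4. Coat the smooth faces for around 60 seconds at your milling angle, near 10°.
5. Reduce the current progressively as you thin, reaching 150–200 nm at 50 pA with 0.4–0.8° overtilt.

Other groups have had mixed outcomes, and I cannot promise it transfers from roots to worms. Take one section to the cryo-TEM first and see whether its platinum rim is solid and the tissue smooth.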